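When brain sections simulated from a 3D atlas are accurately registered back to it, an expert's landmark error can be about four times the algorithm's. Target registration error (TRE) scored against those marks then mostly measures the annotator and understates the method's accuracy. In any system, TRE from hand-placed landmarks includes placement error, which dominates once registration is good enough. Repeat marking cannot expose a consistent bias.

To separate the errors, have your annotator mark 20 scattered atlas landmarks on a simulated stack, blind to its known transforms, and register the same stack. Report annotator error and algorithm error, each measured against the true mapping, beside the combined TRE. This costs one simulation and one extra annotated stack. It reveals accuracy that TRE hides, though it does not give the algorithm's error on real tissue.

One workable recipe is to reslice the atlas obliquely, discard partial end slices and thin the stack to your section spacing. Randomly rotate each slice by less than 2.5° and shift it by less than 10 pixels in each direction, at 25 µm per pixel. Apply warps drawn from real registrations, change the contrast and save every transform. Have the same person mark the same landmarks in your real brains.

The evidence for the fourfold gap is narrow. It applies to hindbrain simulated from the Nissl volume of the Allen Mouse Brain Atlas, and shouldn't be assumed for other annotators or regions. With a less accurate algorithm, the gap can nearly vanish. Annotator error may dominate in real tissue too, but simulation may exaggerate its share. A distorted copy of the atlas may be easier to register than real sections, and resliced images may be harder to read. Treat simulated algorithm error as probably optimistic.

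To judge your own case, compare simulated annotator error with real TRE. If they are similar, TRE is probably near the annotator's limit, so try better landmarks or fiducials for fine comparisons. If real TRE is much larger, first inspect overlays for misregistration or ambiguous anatomy. If it is clearly smaller, revise the simulation.

Plain TRE is enough to rank widely differing methods against the same marks, or to show with independently placed marks that registration meets your tolerance. Precisely located fiducials leave little annotator error to separate. By default, label hand-marked TRE as combined annotator and algorithm error. If you intend to claim an absolute accuracy or call two methods equivalent, run the simulation first.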